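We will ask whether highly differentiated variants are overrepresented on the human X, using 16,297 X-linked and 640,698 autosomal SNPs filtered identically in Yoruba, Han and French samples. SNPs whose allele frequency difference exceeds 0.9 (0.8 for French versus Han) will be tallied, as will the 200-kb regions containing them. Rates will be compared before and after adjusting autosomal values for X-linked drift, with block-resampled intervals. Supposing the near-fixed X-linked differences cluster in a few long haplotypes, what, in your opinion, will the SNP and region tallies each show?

If this analysis gave a wrong answer despite matched filtering and drift adjustment, one suspect would be the statistic shared by every comparison. Raw frequency difference ignores heterozygosity, so it can rank variants differently from Fst. At these thresholds, however, there is little room for disagreement. A difference of 0.9 forces the two-population Fst, defined from heterozygosities, to lie between about 0.81 and 0.82, and a difference of 0.8 gives about 0.64 to 0.67. Either measure would select nearly the same SNPs, so this choice could not manufacture a substantial X excess.

A second route to error would be treating linked SNPs as separate events. One long haplotype can carry dozens over the threshold, which matters greatly under the supposed clustering. The region tally and block resampling address this, provided that the blocks are longer than the haplotypes. A haplotype spanning a megabase still occupies five or six windows, so adjacent hits should be merged before being described as independent loci.

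The denominators also differ. The X carries about 2.5% of the SNPs but roughly 5% of the windows, so each X window has about half as many markers with which to register a hit. This could shift the regional enrichment by up to roughly twofold, and thinning the autosomal markers would show by how much.

The SNP tally should therefore show a strong X excess over the baseline of one X-linked SNP per 39 autosomal SNPs, probably clearest for Yoruba versus Han, with few hits for French versus Han. The region tally should show a much smaller excess, because many SNPs collapse into a few clusters. Drift adjustment will reduce both excesses, and the regional one may become indistinguishable from zero, while any remaining SNP excess will have wide intervals. That pattern would indicate a few strongly differentiated X-linked loci, without establishing more frequent selection across the chromosome.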